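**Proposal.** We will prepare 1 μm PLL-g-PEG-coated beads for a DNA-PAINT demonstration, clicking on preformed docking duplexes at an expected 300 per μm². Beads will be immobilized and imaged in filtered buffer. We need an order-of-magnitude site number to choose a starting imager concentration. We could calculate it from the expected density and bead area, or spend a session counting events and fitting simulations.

**Review.** Beads wandering during the movie are no concern, as they will be immobilized.

The calculation does equate intended loading with usable sites, which fails when strands don't assemble or can't be reached. Streptavidin beads saturated with linker and then hybridized can show a thousandth of their nominal capacity, possibly owing to crowding, and a concentration based on that capacity gives almost no events.

However, you are clicking ready-made duplexes onto PLL-g-PEG, a preparation that gives roughly the expected counts. Rough agreement is all you need, so take the first option. Multiply 300 per μm² by about 3.1 μm², and choose your starting concentration for roughly a thousand sites per bead.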